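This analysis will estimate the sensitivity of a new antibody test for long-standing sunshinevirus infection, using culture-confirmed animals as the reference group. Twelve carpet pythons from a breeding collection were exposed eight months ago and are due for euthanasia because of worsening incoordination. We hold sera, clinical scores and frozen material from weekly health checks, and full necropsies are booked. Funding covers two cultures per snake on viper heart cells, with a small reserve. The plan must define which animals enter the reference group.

A reference group built on brain cultures would omit most or all infected snakes, leaving little from which to estimate sensitivity. Months into infection, the brain shows lesions consistently but is a poor source of culturable virus, whereas oral and cloacal shedding persists.

We will therefore test each snake's serial oral-cloacal swabs by qPCR, including early dates, because loads fluctuate and tend to decline late. Fluid from the highest-load swab will be vortexed, clarified, filtered at 0.45 µm and cultured with antibacterial and antifungal agents. The second culture will receive pooled liver and kidney, homogenised and clarified. Brain and lung will go to histology.

Cultures will be passaged about weekly beside samples from uninfected snakes, inspected for syncytia and confirmed by supernatant qPCR. Either culture can qualify an animal. Sensitivity will equal antibody-positive qualifying animals divided by all qualifying animals.

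Two failures will prompt culture of another high-load swab, and animals still negative will be listed as unconfirmed. Because evidence for this specimen order is limited, we will report recovery by specimen type.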